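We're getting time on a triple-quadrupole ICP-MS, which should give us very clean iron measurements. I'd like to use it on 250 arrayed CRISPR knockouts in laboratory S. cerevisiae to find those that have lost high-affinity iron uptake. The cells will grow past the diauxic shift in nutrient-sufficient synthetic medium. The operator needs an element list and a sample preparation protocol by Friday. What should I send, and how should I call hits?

An uptake-defective cell from such a culture can contain a normal amount of iron and as much as twice the usual molybdenum, or more if it lacks the copper importer Ctr1. Even a clean iron measurement can therefore pass over your mutants. Ask for Mo, Fe and Cu.

Set up four cultures per knockout with 0.52 μM Mo added to the medium, and include wild type, fet3Δ, ftr1Δ and ctr1Δ. Before digestion, rinse the cells four times in 1 μM EDTA near pH 8, then four times in deionized water. After biomass and plate normalization, call any strain above the panel median for Mo, or below it for Fe or Cu, at an FDR of 0.05. I can't point you to a head-to-head test of this against other discovery methods.

Treat the calls as nominations, since defects in mitochondria, the vacuolar ATPase or transcription can also push Mo up, and leave uncalled strains marked as unresolved. Book follow-up assays for all nominees: growth with an iron chelator, an iron-regulon reporter, iron and copper rescue, and glycerol plates with and without each metal. Base your final calls on the combined pattern.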